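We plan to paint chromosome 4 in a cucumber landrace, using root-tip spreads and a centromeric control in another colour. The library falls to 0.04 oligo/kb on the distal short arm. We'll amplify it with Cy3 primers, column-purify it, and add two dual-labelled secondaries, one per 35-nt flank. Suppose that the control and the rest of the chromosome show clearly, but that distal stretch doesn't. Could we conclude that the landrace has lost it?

Failed hybridization is the usual objection, but clear signals elsewhere in the same spread would dispose of it.

I'm more interested in how you counted your binding sites. You designed the detection from a sequence as written, yet you'll make the probe by a process that also produces its complement. Whenever that happens, every written site acquires a partner with a different sequence, and reagents chosen from the design file reach only half of what is there.

Both strands of your PCR product will bind the chromosome, exposing four kinds of flank to just two secondaries. Counting the primer dye, you can average at most three dyes per strand where five would fit. The sparsest stretch will sink into background first, so you could report a deletion in an intact arm.

Before interpreting a gap, use four secondaries: both flank sequences and both reverse complements. Drop the 2 nt next to the genomic segment, order the 33-mers with Cy3 at both ends, and premix them at 10 µM. Add about 1 µL each of premix and probe to a hybridization mix totalling 18–20 µL. You might expect the complements to cancel each other by pairing, but on cucumber spreads four paint more brightly than two, especially where oligos are scarce. Run the reference cultivar alongside to confirm that this stretch is detectable. For both plants, denature all four with the probe and hybridize overnight at 37°C.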